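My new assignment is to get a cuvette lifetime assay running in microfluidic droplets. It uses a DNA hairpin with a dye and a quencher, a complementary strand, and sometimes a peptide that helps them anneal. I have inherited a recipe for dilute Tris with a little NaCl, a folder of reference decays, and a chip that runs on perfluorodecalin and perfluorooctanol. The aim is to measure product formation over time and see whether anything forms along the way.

Before anything else, I will bring the NaCl to 150 mM in every aqueous inlet. The inherited recipe is tempting, but low salt can distort a hairpin's decay in these droplets, and raising it removes the distortion. Testing salt in a cuvette could give me no warning at all. I might have guessed that screening charges would worsen adsorption, but that predicts the wrong trend, and the mechanism remains open.

My starting mixture is therefore 1 µM hairpin, 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. That salt level comes from just one hairpin, dye pair and carrier, so I must verify it.

I will measure hairpin and product in both formats, with and without peptide, prediluting peptide and DNA so they do not aggregate. I want amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, duplex lifetimes within about 3%, and a joint reduced chi-squared under 1.1.

If they disagree, I will step the salt up in both. If that fails, or low salt proves essential, I will try a better-passivating surfactant and repeat the comparison. The peptide must still bind in whatever buffer I choose.

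Next I will read equilibrated samples at several channel positions, since any drift could masquerade as kinetics.

For the reaction itself, distance over measured droplet speed gives time. I will get the product fraction α from F = (1−α)F_start + αF_product, convolved with the instrument response, with validated references fixed and each normalised to unit total amplitude. I am assuming that the starting conformers exchange much faster than they react.

Transient systematic residuals would send me to F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with intermediate fraction β and a global τ. Finally, I will check longer stopped-flow traces, in case my apparent product is a bright intermediate.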